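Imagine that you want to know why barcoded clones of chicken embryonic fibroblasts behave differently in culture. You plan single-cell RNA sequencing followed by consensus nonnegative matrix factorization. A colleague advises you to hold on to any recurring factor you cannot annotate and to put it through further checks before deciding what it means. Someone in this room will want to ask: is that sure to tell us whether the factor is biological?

No. The checks tell you whether a factor differs from chance, but whether technical factors also pass is unsettled.

Here is why you should still do them. In ARID1A-depleted pancreatic cancer cells, a recurrent factor without a dominant pathway or strong coexpression carries real biology and tracks chromatin accessibility entropy. Delete it and you lose signal. Call it a state and you imply a likeness its cells have not shown. For chicken fibroblasts, treat that pattern as an untested possibility.

Begin by making each cell's usages add up to one. Pick every factor's 20 strongest genes and the upper 5% of cells that use it at all. Sample up to 100 of those cells, 200 times, and find the median Pearson correlations between cells and between genes. Repeat the gene calculation in usage percentiles 0–25, 25–50, 50–75, 75–95 and 95–100, asking whether coexpression ever becomes strong.

Now take clones containing at least 20 cells. In a space of 30 principal components from 2,000 variable genes, measure each clone's median distance to its centroid. Spearman-correlate that dispersion with median usage.

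Then comes the central step. Take 1,500 variable genes plus your factor's top 50, and shuffle each separately across cells. Refit the same number of factors, and do this 30 times. Score them just as before, leaving clone dispersions at their real values. Calculate empirical P values, adding one to numerator and denominator, two-sided for similarity and one-sided for dispersion. You are looking for cells less alike, and usage more tightly tied to dispersion, than shuffling gives.

Finally, go outside that dataset. Look in an independent culture for a factor with matching properties, even if its genes differ, or compare usage with clone-matched ATAC entropy, taking account of depth and mean accessibility.

So for your fibroblasts, retain the factor under a neutral number, run the shuffles, and put an independent culture in the sequencing budget.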